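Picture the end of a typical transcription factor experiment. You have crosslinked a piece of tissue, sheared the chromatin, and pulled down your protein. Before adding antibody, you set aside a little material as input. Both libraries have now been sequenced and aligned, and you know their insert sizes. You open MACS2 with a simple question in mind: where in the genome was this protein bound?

Most of you expect the input can only take peaks away. But consider the arithmetic. MACS2 tests coverage against the larger of a local rate and a global rate, which is reads times fragment length divided by effective genome size. Supply an input, and the local rate comes from that library instead of the ChIP's own neighborhood. If the input runs low there, the bar drops. You can end up with several times as many peaks.

So call them twice, with and without the input, at a Q cutoff of 0.05. Fix the fragment length to your measured insert size with `--nomodel --extsize`, and remove blacklisted regions. Now look at the extra peaks on their own, where the strong ones cannot cover for them. Do they stand above their flanks? Do they carry the motif more often than matched random regions?

If so, or if the input chiefly removes artifacts, keep it. Otherwise, use the no-control calls, discarding those with obvious input pileups. This advice rests on little evidence, which is why you test each dataset. For broad marks and amplified genomes, a good input still matters.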